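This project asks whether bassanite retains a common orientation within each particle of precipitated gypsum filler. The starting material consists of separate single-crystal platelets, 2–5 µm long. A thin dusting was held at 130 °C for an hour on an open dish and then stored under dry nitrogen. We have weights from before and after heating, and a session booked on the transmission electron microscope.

**Suitability.** Diffraction can conceal inherited orientation when gypsum is heated as millimetre pieces, apparently because water held inside dissolves and reprecipitates the solid. These platelets were a few micrometres long when heated, and their water had an open exit. We will analyse them as prepared.

**Conversion.** We will divide percentage mass loss by 15.7. A loss near 20.9% will be assigned to soluble anhydrite.

**Acquisition.** Powder will be deposited from absolute ethanol onto carbon-coated grids. We will take short diffraction exposures at several positions on each of several isolated platelets.

**Exclusions.** Patterns that lose their weak h0l reflections with odd l will be flagged as beam-converted to insoluble anhydrite. All rings will be indexed, since irradiation can also produce CaO.

**Interpretation.** A consistent bassanite spot pattern across a porous platelet will count as support for inheritance. Bassanite rings present from the first exposure of a single platelet will count against it. We will not claim an exact axis relationship, because the individual parents were not indexed.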